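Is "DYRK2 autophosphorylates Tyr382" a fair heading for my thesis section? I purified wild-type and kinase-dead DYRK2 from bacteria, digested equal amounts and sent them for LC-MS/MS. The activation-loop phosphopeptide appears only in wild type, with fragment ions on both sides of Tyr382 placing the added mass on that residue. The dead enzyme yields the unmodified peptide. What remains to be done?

Your heading is justified. Loss of signal in a dead kinase leaves the residue open when the readout is an antibody, which may bind other autophosphorylated tyrosines regardless of its label or publication history. Your fragment ions locate the phosphate directly, so that ambiguity is absent, and the dead control shows that the modification requires DYRK2's own activity.

Write it up without making a site mutant. Show the annotated spectrum with the localizing ions marked, add extracted ion chromatograms for both preparations, and specify the isoform numbering and bacterial expression.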